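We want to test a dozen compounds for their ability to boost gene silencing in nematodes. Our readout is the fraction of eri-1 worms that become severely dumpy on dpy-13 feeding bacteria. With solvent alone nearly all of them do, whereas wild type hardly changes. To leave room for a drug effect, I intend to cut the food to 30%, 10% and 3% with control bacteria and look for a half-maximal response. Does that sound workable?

Counts like these probably reflect worms crossing a knockdown threshold, and a clone that spares wild type may carry eri-1 only just past it. Losing a third of the dose could nearly abolish the phenotype, leaving all your proposed plates blank. Steepness is unconfirmed for your assay, so pilot 100%, 85%, 75%, 67% and 50% RNAi culture in density-matched vector bacteria, with solvent present. Dilute further only if most worms remain affected. Test compounds beside solvent controls at the strongest mixture leaving 5–20% severely dumpy. Detecting a boost needs no half-maximal baseline.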